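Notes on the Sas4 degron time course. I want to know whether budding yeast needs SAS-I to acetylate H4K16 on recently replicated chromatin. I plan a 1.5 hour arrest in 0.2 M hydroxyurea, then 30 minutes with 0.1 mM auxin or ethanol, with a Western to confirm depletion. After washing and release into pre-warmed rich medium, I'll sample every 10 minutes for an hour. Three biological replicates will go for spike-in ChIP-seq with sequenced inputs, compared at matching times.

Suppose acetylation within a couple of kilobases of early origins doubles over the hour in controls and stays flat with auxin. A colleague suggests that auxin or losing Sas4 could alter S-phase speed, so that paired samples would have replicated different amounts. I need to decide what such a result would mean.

If I reached the wrong answer despite a clean Western and good spike-ins, unequal replication would be a candidate, since neither control sees it. It would require the DNA I score to have replicated in one arm but largely not in the other.

That is unlikely here. Early origins fire in hydroxyurea, and forks typically travel several kilobases, so my windows were mostly copied before I added auxin. Different fork speeds after release would matter farther out and at late origins, but could hardly turn a doubling into a flat line this close in. My sequenced inputs also let me correct for copy number and compare replication directly.

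The same timing means some acetylation could have returned before depletion. That would raise the starting level and shrink the remaining rise, but the controls still double, so there is enough range to see a difference.

I would read the result as showing that SAS-I is needed for the rise in H4K16 acetylation on recently replicated chromatin near early origins, after confirming similar local copy number in the inputs. The conclusion concerns chromatin replicated in hydroxyurea and maturing after release, and altered S-phase speed is not a persuasive alternative.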